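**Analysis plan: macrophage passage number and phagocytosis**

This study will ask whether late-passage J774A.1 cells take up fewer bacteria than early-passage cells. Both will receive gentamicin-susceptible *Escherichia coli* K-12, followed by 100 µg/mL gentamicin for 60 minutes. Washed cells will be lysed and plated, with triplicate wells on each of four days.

Colony counts will be read as viable intracellular bacteria. That reading can fail when extracellular bacteria outlive the treatment and true recovery is tiny. *Bordetella bronchiseptica* S798 raises this concern, since only about 0.01% is recovered and limited experience suggests that a 30-minute kill requires around 1 mg/mL. Our organism is susceptible *E. coli*, exposed for a whole hour, so the conventional concentration is appropriate and no search for a higher one is needed.

For each well, we will correct the colony count for dilution and plated volume, then divide by that day's measured inoculum. Both passage groups will be seeded at equal density and receive our routine viability check.

We will take logarithms of the recovered fractions and average the triplicates, treating each day as one independent replicate. Late and early passages will be compared by a paired analysis across days, and the result will be reported as a recovery ratio with its 95% confidence interval.

The experiment will proceed at 100 µg/mL for 60 minutes as planned.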